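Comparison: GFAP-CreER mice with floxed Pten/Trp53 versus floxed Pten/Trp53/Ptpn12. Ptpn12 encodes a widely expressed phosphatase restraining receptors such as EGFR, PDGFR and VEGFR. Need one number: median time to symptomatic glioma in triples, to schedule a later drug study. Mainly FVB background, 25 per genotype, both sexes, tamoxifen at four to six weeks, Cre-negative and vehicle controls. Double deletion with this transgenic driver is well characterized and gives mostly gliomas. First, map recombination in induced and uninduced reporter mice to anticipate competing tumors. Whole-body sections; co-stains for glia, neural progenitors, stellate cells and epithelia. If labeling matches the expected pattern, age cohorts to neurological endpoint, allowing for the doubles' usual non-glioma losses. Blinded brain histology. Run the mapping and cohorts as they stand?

Your median depends on enough triples surviving to develop symptomatic glioma. Twenty-five should give a scheduling estimate if losses resemble those in the doubles. FVB mice can have spontaneous seizures that mimic a neurological endpoint, but your controls and blinded histology address that.

The harder question is whether the doubles' losses carry over. The driver should recombine the same cells in both genotypes, but the third deletion can change which of those cells become tumors. A small population outside the brain could tolerate losing Pten and Trp53, and so go unnoticed in a well-characterized model, yet transform once Ptpn12 is also gone.

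Would your mapping catch that? It covers glia, progenitors, stellate cells and epithelia, where you expect GFAP activity. But Ptpn12 restrains VEGFR and PDGFR, which points to endothelium and vessel walls, and Pten loss already amplifies signaling downstream of both. A transgenic promoter need not follow endogenous GFAP faithfully, and you have no vascular marker. Sparse labeled vascular cells could easily pass for astrocytic endfeet, Schwann cells running beside vessels, or stellate cells along sinusoids. The map could therefore look as expected while concealing a source of vascular tumors, including angiosarcoma.

That is an unmeasured risk, but nothing in the plan excludes it. Cre-negative and vehicle controls lack the induced deletion, and brain histology would miss peripheral tumors. If those forced euthanasia before gliomas appeared, you might never reach a median, and neither censoring nor extra mice would make the model suitable for your drug study. Even a better reporter map cannot show whether rare labeled cells will transform, so the triples themselves have to answer that.

I would hold the full cohorts and make two changes. Add an endothelial co-stain, preferably nuclear ERG with CD31, to the mapping, including skin and soft tissues. Then age a lead group of about eight induced triples, with whole-body necropsy and lesion histology at every death or endpoint. Commit the remaining mice only if glioma is what brings most of that group to endpoint.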